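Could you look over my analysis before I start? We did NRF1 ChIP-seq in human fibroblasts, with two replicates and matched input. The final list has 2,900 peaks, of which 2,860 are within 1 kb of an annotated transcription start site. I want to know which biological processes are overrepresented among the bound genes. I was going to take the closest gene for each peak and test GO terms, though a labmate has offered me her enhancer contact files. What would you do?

Go ahead and assign each peak to the gene with the nearest start site. You do not need the contact files for this question.

Proximity becomes misleading when many peaks lie more than 5 kb from a start site, because enhancers can skip intervening genes. For those datasets, I would use enhancer-gene links where available and the nearest gene for everything left over. But all except 40 of your peaks sit within 1 kb of a start site. A map containing enhancer links would give those promoter peaks exactly the same genes, so building one would change almost nothing.

Make sure that your peaks and gene annotation use the same genome build, and measure distance to start sites instead of gene bodies. Keep the other 40 peaks under the same rule. Test GO biological processes with a tool that accounts for the sequence length assigned to each gene, such as Poly-Enrich, and report terms at FDR < 0.05. Describe them as processes enriched for NRF1 promoter binding, since occupancy alone does not establish an effect on expression.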